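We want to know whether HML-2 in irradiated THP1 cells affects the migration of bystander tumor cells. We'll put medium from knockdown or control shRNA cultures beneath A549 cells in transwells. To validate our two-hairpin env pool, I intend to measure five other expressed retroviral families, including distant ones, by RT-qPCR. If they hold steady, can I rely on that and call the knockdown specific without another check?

Yes. If their confidence intervals exclude a meaningful drop, call it specific among the families you measured, and name them.

This is the right test for your cells. In THP1, one pool against HML-2 env is known to lower HERV9NC, HERVK3 and HERV4 as well, even though a search tolerating one mismatch predicts that both hairpins are specific. The cause is unsettled, but your measurement does not depend on knowing it. Ordinary genes would be no substitute, because CXCL1 and CXCL10 RNA stay level while those families fall.

1. Confirm that your five families are readily detectable in control cells. I would include the three above.
2. Align each family's sequences, cluster them, and design primers where each cluster varies least.
3. Verify that the primers cannot amplify HML-2. Otherwise, successful silencing could masquerade as a decrease in another family.
4. Include reactions without reverse transcriptase, since signal from genomic copies could hide a real loss of RNA.
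5. Begin with the cDNA from your knockdown validation. Compare knockdown with control shRNA in three biological replicates, both unirradiated and at the dose you will use to condition the medium.
6. Calculate each family's fold change and confidence interval. A nonsignificant difference whose interval still allows a substantial drop does not count as holding steady.
7. If any family falls, repeat with the hairpins one at a time. Where one lowers other families and an equally effective one does not, replace the offending hairpin.

For as long as other families are reduced, any change in migration belongs to a knockdown of several families and cannot be assigned to HML-2 alone. If all five hold steady under both conditions, go straight to the transwells and report the knockdown as specific among those five.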